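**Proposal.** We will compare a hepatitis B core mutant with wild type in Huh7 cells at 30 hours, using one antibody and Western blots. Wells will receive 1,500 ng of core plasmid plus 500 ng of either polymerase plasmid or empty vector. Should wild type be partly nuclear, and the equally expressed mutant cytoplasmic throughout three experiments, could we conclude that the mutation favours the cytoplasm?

**Review.** I paused at judging location beside a liberally supplied partner, because overabundance can override a protein's normal sorting. Polymerase at 1:3 exceeds the usual starting limit of 1:5, and it tends to detain core in the cytoplasm, so it could imitate your proposed phenotype.

That explanation, however, needs the phenotype to depend on added polymerase. Your supposed result includes the empty-vector wells, and persistence without helper is the accepted test of a cytoplasmic mutant. Matched wild type supplies the baseline. I would proceed as written and, given that outcome, conclude that the mutation favours the cytoplasm under these conditions.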